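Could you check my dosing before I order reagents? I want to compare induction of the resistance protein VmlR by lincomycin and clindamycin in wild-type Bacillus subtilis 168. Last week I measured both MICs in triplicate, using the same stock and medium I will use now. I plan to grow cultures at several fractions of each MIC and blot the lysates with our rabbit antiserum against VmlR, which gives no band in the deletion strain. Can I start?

Yes, go ahead. Extra strain validation is needed when a resistance protein is detected through a tag, which can weaken protection against one drug while sparing its analogue. You would then compare parent, tagged and knockout strains on each drug. Your antiserum detects the unmodified protein, and your MICs come from the very strain you will treat, so that concern does not arise. Run both dose series with an untreated control, record growth, and harvest at a consistent time. Normalise the bands to total protein within the blot's linear range, and compare independent cultures.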